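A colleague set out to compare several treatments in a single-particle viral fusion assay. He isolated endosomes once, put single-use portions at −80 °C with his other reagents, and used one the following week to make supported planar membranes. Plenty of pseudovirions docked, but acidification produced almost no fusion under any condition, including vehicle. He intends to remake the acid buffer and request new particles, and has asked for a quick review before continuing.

The first suspect should be the frozen endosomes. Portioning and freezing suits binding assays, but here the vesicles also have to assemble into a bilayer that permits fusion. After thawing they can fail at this while docking stays intact, which makes the buffer or particles seem responsible.

He should inspect the membranes for loss of their usual smoothness, then repeat the isolation and hold the new material at 4 °C. If the existing particles and buffer work on fresh membranes, neither needs replacing. The remaining frozen portions should not be relied on for fusion.

Refrigerated endosomes will serve for up to two weeks, with fusion falling by something like 25%. He should record appearance and the fused-to-docked ratio at the outset, repeat both with vehicle at each session, and judge treatments against that session's control.

The cause of the damage is unknown, and support for this advice is confined to Lassa pseudovirions. He can check his own system by freezing a small sample of the new batch and comparing its membranes and fusion with the unfrozen remainder.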